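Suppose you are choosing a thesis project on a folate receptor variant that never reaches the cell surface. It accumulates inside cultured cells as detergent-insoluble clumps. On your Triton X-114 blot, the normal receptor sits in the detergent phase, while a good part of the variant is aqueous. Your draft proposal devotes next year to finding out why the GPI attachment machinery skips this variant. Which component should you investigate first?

Those insoluble clumps should catch your eye. An aggregate can carry anchors into the aqueous phase, probably with the lipids tucked inside, so you could spend a year explaining a defect that does not exist.

Test the premise. Before you separate anything, bring fresh lysate to 3 M guanidine hydrochloride for 45 minutes at room temperature. Dilute about sixfold with Triton X-114 buffer, keeping the detergent near 0.5%. Can you add your anchor-cleaving enzyme, PIPLC, now? No, because half-molar guanidine can still stop it, and you would be fooled twice. Warm to 37°C, spin, and take off all the aqueous layer. Dilute the detergent droplet twelvefold in cold 0.1% Triton X-114. Now incubate with or without 8 U PIPLC for 2.5 hours at room temperature, separate, and blot.

If denaturation moves the aqueous variant into detergent and the enzyme removes it, rewrite your proposal. If the enzyme does nothing, check that an endogenous anchored protein responded. The evidence behind these conditions is narrow, so use them to detect anchoring without claiming an attachment efficiency.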